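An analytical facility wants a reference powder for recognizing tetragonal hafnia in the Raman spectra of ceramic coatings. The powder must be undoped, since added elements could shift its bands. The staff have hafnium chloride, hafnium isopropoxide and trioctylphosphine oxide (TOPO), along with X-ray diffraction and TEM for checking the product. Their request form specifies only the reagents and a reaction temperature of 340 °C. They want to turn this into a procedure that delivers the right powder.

A hafnia powder's diffraction pattern reflects its whole heating history, so a final temperature alone cannot specify its phase. The procedure follows from a plausible, though unproven, mechanism.

First, tetragonal hafnia without dopants relies on the surface energy of tiny, rounded crystals. Second, nucleation between 200 and 340 °C favors elongated growth and yields monoclinic rods. Third, a mixture warmed gradually must spend time in that interval. No sufficiently fast ramp is established, so the precursors should stay out until heating is complete.

Accordingly, bring 10 g of degassed TOPO to 340 °C under argon, or to 390 °C for slightly finer tetragonal dots. Add a dry blend of 2 mmol of each precursor in one portion, stirring vigorously under an argon counterflow. Contain the flammable, corrosive vapors with a hood and use a shield. Hold initially for two hours, cool to about 80 °C, and wash with acetone.

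Check diffraction before adopting the reference, and note that it cannot readily exclude cubic hafnia at this size.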